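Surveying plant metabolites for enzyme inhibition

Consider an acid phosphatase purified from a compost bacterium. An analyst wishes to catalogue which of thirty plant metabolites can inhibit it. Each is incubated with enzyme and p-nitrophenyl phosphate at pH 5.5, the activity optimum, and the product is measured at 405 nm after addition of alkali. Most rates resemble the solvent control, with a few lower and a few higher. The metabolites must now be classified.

A catalogue drawn up now could label real inhibitors as inactive or as activators. A ligand's effect can change with pH, even from stimulation at the acidic optimum to inhibition at pH 8. Assay every metabolite under both conditions, allowing longer linear incubations where turnover is slow. After quenching and blank subtraction, calculate relative activity as the rate with compound divided by the solvent rate at that pH. A value reproducibly below control scatter in either condition identifies an inhibitor. Reversal is sparsely documented, so only testing reveals which metabolites, if any, show it.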